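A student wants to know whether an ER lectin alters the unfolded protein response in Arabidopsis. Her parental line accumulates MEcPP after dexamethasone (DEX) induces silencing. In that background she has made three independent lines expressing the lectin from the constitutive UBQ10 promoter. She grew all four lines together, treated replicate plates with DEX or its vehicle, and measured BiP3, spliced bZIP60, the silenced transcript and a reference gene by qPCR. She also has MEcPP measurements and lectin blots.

**1. Most people would first compare DEX induction in the overexpressors with that in the parent. Is that right here?**

Yes. Extra care is needed when a transgene is switched on with estradiol, because estradiol itself can dampen MEcPP-triggered markers while silencing and MEcPP remain unchanged. Although the evidence is limited, such experiments should check for it by including the parent given both inducers, ahead of unstressed baselines. Her lectin is driven by UBQ10, however, and no plant receives estradiol. There is no second inducer to account for, so the ordinary comparison stands.

**2. How should she calculate the lectin's effect?**

She first confirms that the reference gene is stable, that each overexpressor makes the lectin, and that DEX produces comparable silencing and MEcPP accumulation across lines. Weaker silencing could otherwise pass for protection.

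Next she averages technical replicates and calculates y = Ct(reference) − Ct(marker) for each plate. For each line, mean y with DEX minus mean y with vehicle gives the log2 induction. Subtracting the parent's induction from each overexpressor's gives the change associated with that line.

Finally, she fits a two-way ANOVA for each marker, with line, DEX and their interaction. She reports the three interaction contrasts against the parent with confidence intervals, adjusted for multiple comparisons. She also compares the vehicle groups, because a raised resting level can shrink fold induction without lowering the stressed level.

**3. What may she conclude?**

If the independent lines agree in showing weaker or stronger induction, she can conclude that lectin overexpression modifies these markers under MEcPP stress. A change confined to one line could reflect its insertion site or expression level, which she can weigh against her blots. If the contrasts are near zero with narrow intervals, a large effect is unlikely. She can proceed with the groups she already has.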